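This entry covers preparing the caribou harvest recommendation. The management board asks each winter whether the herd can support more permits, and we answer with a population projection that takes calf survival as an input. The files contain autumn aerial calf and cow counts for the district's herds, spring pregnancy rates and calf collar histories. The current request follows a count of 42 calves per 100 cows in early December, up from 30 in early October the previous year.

A projection built on the raw counts could award permits for a survival gain that never happened. Autumn ratios can rise while calves are dying, possibly because mothers join easily seen groups late.

1. Estimate the seasonal slope from district records, since its size cannot be assumed. Fit ratio = intercept + b × day of year + c × year with random herd intercepts, separately for growth and decline. Confirm that dates have not shifted so steadily that day and year are inseparable.

2. Put both counts on one reference day within the sampled range, so that they are comparable. Use adjusted ratio = observed ratio − b × (survey day − reference day).

3. Recalculate at both confidence limits of b, whatever its significance, and include sampling error. A single corrected value hides uncertainty that the board needs to see.

4. Use scenarios if the records are inadequate. Allow a two-month delay to produce anything from a small decrease to around 20 extra calves per 100 cows, or somewhat more in a growing herd. Support for these sizes comes from one region, so replace them with local estimates when possible.

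5. Divide adjusted calves per cow by the spring pregnancy proportion to separate survival from calf production. This requires negligible cow mortality, and missed barren cows will make survival look too low.

6. Cross-check against collar survival to the reference day. Because early captures overstate survival, fit a Cox model on collaring date and average its predictions across the herd's birth dates, weighted by their frequency. Expect imperfect agreement.

7. Run the projection across the whole range of survival estimates, because any error in this input carries into the permit number. If timing and sampling error could explain the 12-calf rise, tell the board that better survival is not established and that this rise alone does not justify more permits.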